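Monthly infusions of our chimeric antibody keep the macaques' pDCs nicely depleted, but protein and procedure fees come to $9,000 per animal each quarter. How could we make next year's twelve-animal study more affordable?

I'd replace the infusions with one dose of AAV encoding your antibody, so the animals make it themselves. Vector often costs tens of thousands of dollars for a study this size, against your current $432,000 a year.

1. Get a core's quote for about 3 × 10^12 genomes/kg intramuscularly, using AAV9 (or AAV1), and select seronegative animals.
2. Use rhesus IgG1 with the half-life-extending LS substitutions, and miR-142-3p target sites to reduce anti-drug antibodies, the main cause of failure. Keep your variable regions, since even mouse ones can last months without framework grafting or immunosuppression.
3. Durability may vary by antibody, so pilot two or three animals for twelve weeks, tracking serum antibody, anti-drug antibodies and pDCs. A small anti-drug response is acceptable if levels and depletion hold.

Expression can't readily be stopped, so if you need pDC recovery or the pilot fails, keep the protein. In that case, test lower doses or longer intervals, order one bulk lot, and give it subcutaneously during scheduled bleeds.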